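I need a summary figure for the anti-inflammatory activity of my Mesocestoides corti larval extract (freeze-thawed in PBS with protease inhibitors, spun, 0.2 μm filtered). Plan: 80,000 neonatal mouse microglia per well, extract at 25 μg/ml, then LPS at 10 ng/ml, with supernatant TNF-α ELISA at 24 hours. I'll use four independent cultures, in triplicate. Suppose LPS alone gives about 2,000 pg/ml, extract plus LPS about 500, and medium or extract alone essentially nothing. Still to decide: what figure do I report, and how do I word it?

Going from 2,000 to 500 pg/ml on a negligible baseline is a 75% reduction, so I want to know what differs between those wells besides larval material.

The protease inhibitors come to mind first, because they pass through the filter and are absent from the LPS-only wells. TNF-α has to be cleaved from the membrane by the metalloprotease ADAM17, and some serine protease inhibitors dampen LPS signalling. If the stock is roughly 1–5 mg/ml, though, it is diluted 40- to 200-fold. Ordinary cocktails mainly target other protease classes, any EDTA would be small beside the medium's divalent cations, and PMSF decays quickly in water. I doubt that such carryover would remove three quarters of the response. I would think differently if the stock were only a few hundred micrograms per millilitre or contained a potent hydroxamate metalloprotease inhibitor.

I also wonder whether both sets of wells finish with similar numbers of living cells. The silent extract-only wells don't tell me, since dead microglia would be silent too. But much of the TNF-α is released within the first several hours, so toxicity would need to disable most cells quickly. That seems unlikely at this dose and should be conspicuous under the microscope. A viability reading and LPS wells containing matched extraction buffer would cheaply document both points.

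I would report about 75% inhibition of LPS-induced TNF-α release, calculated within each culture from its triplicate means and then averaged across the four. My wording would be: "Larval extract (25 μg/ml) reduced supernatant TNF-α from neonatal mouse microglia by 75% (SD x; four independent cultures) relative to LPS alone (10 ng/ml), from about 2,000 to 500 pg/ml at 24 hours." I would state the final inhibitor concentrations and keep the claim to TNF-α and this preparation, since one cytokine doesn't measure anti-inflammatory activity in general.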